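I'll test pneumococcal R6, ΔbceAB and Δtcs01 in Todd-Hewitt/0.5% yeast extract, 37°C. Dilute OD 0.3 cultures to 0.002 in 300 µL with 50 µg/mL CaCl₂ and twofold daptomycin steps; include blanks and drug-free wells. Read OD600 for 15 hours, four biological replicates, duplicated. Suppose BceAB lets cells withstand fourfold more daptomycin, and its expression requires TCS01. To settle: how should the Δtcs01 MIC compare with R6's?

If BceAB expression requires TCS01, I expect deleting the regulator to remove the same protection as deleting the transporter, provided the assay can show it.

I first wonder about calcium. At 50 µg/mL, CaCl₂ adds about 18 µg/mL calcium, or 0.45 mM, against the standard 1.25 mM. The broth supplies some more. That may raise absolute MICs, but daptomycin should remain active and all strains share the shortfall, so the ratio should survive.

Could the drug run out? My inoculum is roughly a million cells per mL, while even 0.1 µg/mL daptomycin supplies about 4 × 10¹³ molecules per mL. Tens of millions per cell make substantial depletion unlikely.

Then I check timing. Reaching OD 0.3 takes about seven doublings, roughly four to five hours at 30 to 40 minutes each. Fifteen hours is ample, but allows pneumococcal autolysis, so I would score growth from the whole curve, where an earlier peak remains visible.

I expect the Δtcs01 MIC to be about one quarter of R6's, two twofold steps lower, and about equal to that of ΔbceAB.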